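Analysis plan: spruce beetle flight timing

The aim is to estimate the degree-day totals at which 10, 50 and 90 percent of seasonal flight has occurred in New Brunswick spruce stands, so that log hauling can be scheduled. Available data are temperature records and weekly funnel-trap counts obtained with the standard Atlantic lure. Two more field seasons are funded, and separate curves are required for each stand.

Bait will be settled before curves are fitted, because sparse catches make early and late flight poorly defined. The Atlantic lure departs from eastern beetles' own pheromone output, and a matching blend should catch severalfold more.

In season one, randomized blocks will compare it with MCOL and seudenol, both with and without frontalin, using identical spruce terpenes. We expect the frontalin-free version to lead, but support is limited to a few locations. We will choose using a Poisson model, count ~ lure + (1 | block), checked for overdispersion. Season two will use the winner throughout.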